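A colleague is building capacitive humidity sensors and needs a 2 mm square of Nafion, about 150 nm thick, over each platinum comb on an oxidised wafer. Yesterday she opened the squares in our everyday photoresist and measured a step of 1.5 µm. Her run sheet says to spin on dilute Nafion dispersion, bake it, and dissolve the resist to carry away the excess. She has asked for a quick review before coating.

Redo the lithography with 15–20 µm of resist, such as AZ 4620. Her step is ten times the finished film, but at about 0.3% solids by volume, that film arrives as roughly 50 µm of liquid. A low wall probably stays submerged while a continuous sheet forms, which can tear or drag pads away during stripping. Deep wells let each square separate as the solvent evaporates. This advice rests on one laboratory's experience, and thin resist is not proven to fail, so she should check a coupon for missing or bridged squares.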